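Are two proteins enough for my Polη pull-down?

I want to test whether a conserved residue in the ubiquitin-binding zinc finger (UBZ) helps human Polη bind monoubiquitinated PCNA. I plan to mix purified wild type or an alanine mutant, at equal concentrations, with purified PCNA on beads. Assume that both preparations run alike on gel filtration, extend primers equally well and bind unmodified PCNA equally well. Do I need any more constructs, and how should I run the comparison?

Those two proteins are enough.

The case that calls for another design is cellular rescue. When expressed ectopically in Polη-deficient human fibroblasts, a UBZ point mutant can accumulate poorly on chromatin and restore UV survival much less well than a nuclear-targeted truncation lacking the domain. The reason is unsettled, but it means that the point mutant alone can hide rescue that occurs without the UBZ.

You are supplying matched amounts of purified proteins whose other activities are intact. Neither has to reach a nucleus or accumulate on chromatin, so the ordinary comparison answers your question.

1. Put both proteins in the same buffer and run the inputs on one gel, to confirm that the amounts still match on the day. Avoid strong chelators, which can strip zinc from the finger.

2. Prepare beads carrying equal amounts of monoubiquitinated or unmodified PCNA. Include empty beads to measure background sticking.

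3. Incubate each kind of bead with the same concentration series of wild type and mutant. A single saturating concentration could conceal a difference in affinity.

4. Wash all samples quickly and identically, since weak complexes come apart during washing.

5. Elute and quantify bound Polη within the linear range of your detection method. Subtract the empty-bead signal and normalize to the PCNA recovered.

6. Plot binding against concentration for each protein on both forms of PCNA. Check that wild type prefers the ubiquitinated form, which shows that the assay can detect the contribution of ubiquitin.

7. Repeat independently, ideally with a second preparation of each protein.

If the curves for the two proteins overlap, report no detectable effect of the substitution under these conditions. If the mutant loses some or all of the preference for ubiquitinated PCNA, conclude that the residue contributes to that binding.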